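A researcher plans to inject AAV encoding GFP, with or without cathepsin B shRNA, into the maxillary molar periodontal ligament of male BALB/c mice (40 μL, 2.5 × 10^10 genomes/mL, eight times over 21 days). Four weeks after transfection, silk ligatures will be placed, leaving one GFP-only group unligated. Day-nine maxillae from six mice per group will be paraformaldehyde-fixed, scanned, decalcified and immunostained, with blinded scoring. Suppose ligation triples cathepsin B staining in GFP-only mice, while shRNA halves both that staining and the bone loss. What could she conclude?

If her conclusion turned out wrong, where would I look? I'd start with the eight injections, since needle injury, capsid or GFP could raise cathepsin B, and she has no untreated mice to reveal it. But every group receives that treatment, including the unligated one. To create her result, it would have to differ substantially between groups, and a shared rise in baseline would more likely shrink the tripling than produce it. I don't think that explains it.

Next I'd consider the hairpin, which GFP alone doesn't control for. An off-target effect could dampen inflammation, reducing both bone loss and the number of cathepsin B-rich cells. That would require an unintended effect strong enough to halve bone loss. It's possible, but less likely than knockdown of the intended protease, which has plausible roles in inflammation and matrix breakdown. A second hairpin and a scrambled control would firm this up.

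Finally, 40 μL far exceeds what a mouse periodontal ligament holds, so much will spread or leak. That limits claims about which cells matter, but doesn't undo the comparison.

I think she could reasonably conclude that ligation raises periodontal cathepsin B, and that the shRNA reduces both staining and day-nine bone loss. This supports cathepsin B contributing to ligature-induced bone loss in these mice, with knockdown acting preventively.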